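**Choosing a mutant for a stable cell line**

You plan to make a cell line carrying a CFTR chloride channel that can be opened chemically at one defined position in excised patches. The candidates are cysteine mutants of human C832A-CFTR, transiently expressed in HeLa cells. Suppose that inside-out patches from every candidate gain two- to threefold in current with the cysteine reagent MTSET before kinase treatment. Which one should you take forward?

**Diagnosis.** None has qualified yet. MTSET produces a lasting gain of that size in inside-out HeLa patches containing plain C832A-CFTR. Picking the top candidate could commit you to a line whose added cysteine does nothing. The effect is not uniform across labs, so establish its size in yours.

**Remedy.**

1. Patch the parent construct alongside the candidates, including vehicle-only patches.
2. Collect more than three minutes of baseline in 1 mM ATP, and retain ATP thereafter.
3. Perfuse 50 µM MTSET until the trace flattens, then wash.
4. Activate with 75 nM protein kinase A to a plateau.
5. Correct for leak, and express the post-MTSET current relative to both the baseline and the final plateau.

**Decision.** If the parent reacts no more to MTSET than to vehicle, your modest gains may be site-specific. If it matches the candidates, set them aside and try Q767C or T774C, which gain about ten- to twentyfold before kinase in this background. Make the line only from a mutant that clearly outperforms the parent.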